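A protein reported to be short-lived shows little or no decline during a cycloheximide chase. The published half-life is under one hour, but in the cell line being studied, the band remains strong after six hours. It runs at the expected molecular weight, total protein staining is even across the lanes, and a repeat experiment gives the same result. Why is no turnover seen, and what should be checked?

The first suspects are that the cycloheximide isn't blocking translation or that the band isn't your protein. The right size and a reproducible result exclude neither. The quickest check is to reprobe the same lysates for c-Myc or MCL1, which should fall substantially within two hours in most lines.

- If the control also persists, suspect the cycloheximide, especially if both experiments used one stock. Make it fresh in DMSO, use 50 to 100 µg/mL, and leave it on throughout. A ten-minute puromycin pulse followed by an anti-puromycin blot will confirm the block. Emetine is an alternative inhibitor.
- If the control disappears, test the antibody by knockdown or knockout. A stable cross-reacting protein can easily mask a scarce, short-lived one. Four hours with 10 µM MG132 may reveal the real band. If the strong band survives knockout, change antibodies.
- If the band is specific, check for saturation, which even total protein staining doesn't exclude. Run a twofold dilution series of the zero time point and load within the linear range.
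- If those checks pass, the protein is probably stable in this line. Its ligase may be absent, its degron mutated, a required signal missing, or a binding partner protecting it. For example, p53 is short-lived in many cells but stable in many TP53-mutant lines. Overexpression or tagging can also slow turnover, so examine the endogenous protein where possible.

For the next chase, run the published cell line alongside yours under the published conditions, sampling at 0, 15, 30, 60, 120 and 240 minutes. Include vehicle and cycloheximide plus MG132 at the last point, and lyse directly in SDS buffer to capture the whole pool. Decay only in the published line supports a biological difference, so then check the protein's sequence and the expression of its ligase.

If it stays stable in both, use a pulse-chase with labeled methionine or SILAC, because cycloheximide can itself deplete a short-lived factor needed for degradation.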